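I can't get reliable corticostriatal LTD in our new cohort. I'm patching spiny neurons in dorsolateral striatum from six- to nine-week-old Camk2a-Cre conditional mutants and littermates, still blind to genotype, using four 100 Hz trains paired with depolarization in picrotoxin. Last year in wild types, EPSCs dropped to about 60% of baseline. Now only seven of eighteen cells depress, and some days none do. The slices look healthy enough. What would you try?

You may be seeing the phenotype, since seven of eighteen fits roughly half the mice lacking LTD, especially at one mouse per day.

1. Keep the protocol and plot the results by animal. Consistently failing mice would fit a genotype effect.
2. Finish the planned cohort blind, or have an uninvolved colleague check whether controls still reach about 60%. Analyze with mice as your replicates.
3. If controls fail too, check electrode placement and induction strength, since this LTD needs local dopamine release. Match last year's temperature and internal solution, and induce within about 15 minutes of break-in.
4. If it still fails, try 100 µM DHPG for ten minutes at −50 mV. Depression then points to a problem with induction upstream of endocannabinoid signaling.

If only mutants fail, co-stain both genotypes for your protein and ChAT before blaming projection neurons. Cholinergic interneurons help gate this LTD, and the BAC Camk2a-iCre line recombines in most of them, though other lines may differ.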